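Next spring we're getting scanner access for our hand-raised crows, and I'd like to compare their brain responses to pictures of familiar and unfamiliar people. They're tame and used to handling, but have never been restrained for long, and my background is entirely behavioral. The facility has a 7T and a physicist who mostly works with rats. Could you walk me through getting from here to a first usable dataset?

I'd aim for awake, head-fixed scanning with a simple block design, and allow about six months of preparation. Start approvals with an avian vet now, and contact Onur Güntürkün's group in Bochum about their awake pigeon fMRI methods. Check first that a crow, beak included, fits with the cradle, coil and display.

Train in a mock scanner for four to eight weeks, adding a cloth jacket, darkness and recorded noise, and building from a minute or two to 40 minutes with rewards. Leave the sternum free for breathing, protect hearing, and stop for panting or sustained struggling. You'll probably need an implanted plastic head post, followed by recovery and fixation training.

Meanwhile, have your physicist test a 2 to 3 cm loop coil, ideally on a carcass, because skull air spaces cause dropout. Start near 0.5 mm in plane, 1 mm slices and a 2 s TR, comparing gradient echo with spin echo.

Pilot two birds with flicker, 20 s on and 40 s off, filming an eye to confirm wakefulness. Once that replicates, show about eight familiar and eight unfamiliar people, photographed identically, in 15 s blocks separated by 30 s. Aim for six to eight birds, with several sessions each.

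If they doze, try a sip of water with each stimulus, with vet-approved water restriction if needed. This is a pigeon technique, so check alertness and head motion in your crows. Reward both face categories identically and log jaw movements, since drinking adds its own brain activity.

Confirm behaviorally beforehand that they recognize people in photographs. If they won't tolerate restraint, FDG PET lets them view faces awake and be scanned anesthetized afterward, as John Marzluff's group did with crows.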